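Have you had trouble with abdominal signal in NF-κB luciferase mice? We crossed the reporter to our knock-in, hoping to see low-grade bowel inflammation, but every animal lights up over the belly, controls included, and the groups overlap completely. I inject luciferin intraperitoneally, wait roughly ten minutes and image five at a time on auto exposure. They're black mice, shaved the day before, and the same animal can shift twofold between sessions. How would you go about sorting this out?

Belly signal is normal in these reporters, because gut and lymphoid tissue have baseline NF-κB activity. I would tackle the twofold variation first, which probably reflects luciferin delivery and timing.

1. Inject 150 mg/kg subcutaneously to avoid misplaced intraperitoneal doses. Image every two minutes for 30 minutes and compare each animal's peak.

2. Quantify unsaturated images in radiance, using identical regions and dividers between mice.

3. Check for dark skin patches after shaving, since pigment absorbs light.

Repeat this on three controls over three days, and include a DSS-treated positive control. If readings tighten but genotypes still overlap, image the excised, flushed bowel promptly after luciferin injection. Low-grade inflammation may be below whole-animal sensitivity, so check fecal lipocalin-2 and histology before investing in more imaging.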